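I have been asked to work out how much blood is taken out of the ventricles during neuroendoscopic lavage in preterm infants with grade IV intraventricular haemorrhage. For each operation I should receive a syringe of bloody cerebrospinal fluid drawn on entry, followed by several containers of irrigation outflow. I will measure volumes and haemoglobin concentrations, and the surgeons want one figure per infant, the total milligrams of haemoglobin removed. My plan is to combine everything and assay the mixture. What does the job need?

Two kinds of fluid from this operation make me think of stem cell culture, where I would keep them apart. The CSF drawn before irrigation grows into cultures that are about two thirds CD133-positive at passage 3, whereas lavage gives about a quarter, so the main culture should come from the opening syringe alone.

But I am growing nothing. My endpoint is the total haemoglobin removed, and blood in the last container counts just as much as blood in the syringe. If I left out the outflow, I would miss everything that the irrigation washed away. Combining the fluids changes the concentration but preserves the amount, which is all I need.

So the ordinary plan is right. I will ask theatre to save every container, pool the contents for each infant and record the volume. I will break up any clots, mix thoroughly, and lyse a representative sample for an assay suited to dilute haemoglobin. Then I will multiply the concentration in mg/mL by the pooled volume in mL and report that total.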